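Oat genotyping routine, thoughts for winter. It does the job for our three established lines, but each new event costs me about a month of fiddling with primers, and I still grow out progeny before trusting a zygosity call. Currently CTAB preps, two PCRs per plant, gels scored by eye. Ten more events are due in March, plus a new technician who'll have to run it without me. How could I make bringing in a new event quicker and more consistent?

I'd switch to one copy-number assay targeting something all your constructs share, such as the selectable marker. New events then need no new primers for zygosity. Your lost month probably comes from making empty-site primers specific among oat's three subgenomes, and this removes that step.

Digital PCR is my first choice, even through a core facility, because it separates one copy from two cleanly. Duplex a FAM marker probe with a HEX reference probe, starting with 70 to 150 bp amplicons, 900 nM primers, 250 nM probes and 60°C annealing. Use about 50 to 100 ng of DNA, digested with an enzyme that cuts between tandem copies but outside both amplicons. Establish how many homoeologues the reference detects: a single-copy hemizygote gives a ratio of 0.5 against one locus, but about 0.17 against all three.

Duplex qPCR is cheaper for large numbers, though it needs triplicates, consistent DNA and a hemizygous calibrator for each event. Save T0 DNA for that, bearing in mind that chimeras read low.

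Over winter, validate the assay blind on progeny-tested material from your three lines. Keep CTAB, but standardise tissue amount and DNA concentration. Put null, hemizygous, homozygous and water controls on every plate, and build a spreadsheet with fixed calling windows and a repeat zone between them.

In March, measure copy number in all ten events and prioritise the single-copy ones. Then test about 24 T1 plants each, looking for three dosage classes near 1:2:1. Extra classes suggest multiple loci. Progeny-test once per event, using 20 seedlings from a called homozygote while you bulk seed.

A shared assay can't detect swaps between events, so add a junction PCR for the keepers, finding flanks by TAIL-PCR or targeted sequencing. For lines you'll cross extensively, an event-specific KASP assay can repay the setup. Check that any empty-site reaction is negative on a confirmed homozygote, since primers that look specific on wild type can amplify a homoeologue once both target alleles are interrupted.

Before handing over, have the technician run a coded panel from your written protocol alone. Wherever they get stuck is what needs rewriting.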